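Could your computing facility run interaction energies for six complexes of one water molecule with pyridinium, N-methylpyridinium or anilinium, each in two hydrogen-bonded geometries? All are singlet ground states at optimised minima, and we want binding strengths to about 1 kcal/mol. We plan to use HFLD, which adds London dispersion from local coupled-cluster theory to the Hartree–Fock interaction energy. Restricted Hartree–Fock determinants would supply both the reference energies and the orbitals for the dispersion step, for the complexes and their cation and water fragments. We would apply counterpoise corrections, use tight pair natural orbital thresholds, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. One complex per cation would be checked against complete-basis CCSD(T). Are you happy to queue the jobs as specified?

Let me see what HFLD leaves out, and whether these complexes would notice. It adds dispersion between the fragments but leaves electrostatics, induction and exchange at the Hartree–Fock level. With a cation beside water, those terms carry most of the binding. I know that Hartree–Fock overestimates water's dipole by several percent, which could overbind a strong ionic hydrogen bond by something approaching your tolerance. It also underestimates polarisability, which works the other way. That is a real accuracy risk, but your CCSD(T) comparisons measure exactly this error for each cation.

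Could the restricted reference be the trouble? Aromatic rings can have a lower, spin-broken Hartree–Fock solution, and mixing solutions between complex and fragment would corrupt the difference. You specify restricted determinants throughout, though, and these are ordinary closed-shell singlets that separate into closed-shell fragments. The inconsistency has no way in.

Next I wonder about the fragment assignment, because a shared proton would make the division into dispersion and everything else ambiguous. Pyridine and aniline are both far stronger gas-phase bases than a single water molecule, so the proton stays put. N-methylpyridinium has no N–H proton to share. The fragments are therefore well defined.

Methylation does change the contact from N–H to C–H donation, and anilinium concentrates its charge differently, so I would not assume that one error applies to all three. But you benchmark each cation separately. The unchecked geometry could have a somewhat different error, although it involves the same partners and broadly the same physics, so I doubt that it hides an extra kilocalorie per mole.

Diffuse functions, counterpoise correction, extrapolation and tight thresholds should keep numerical errors well below the target. Fragment relaxation separates interaction energy from binding energy, but I expect only a few tenths of a kilocalorie here. The systems are also small enough that the cost is reasonable.

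I am fairly confident that this will deliver what you need, and the planned benchmarks should reveal it if not. Yes, I am happy to queue the jobs as specified.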